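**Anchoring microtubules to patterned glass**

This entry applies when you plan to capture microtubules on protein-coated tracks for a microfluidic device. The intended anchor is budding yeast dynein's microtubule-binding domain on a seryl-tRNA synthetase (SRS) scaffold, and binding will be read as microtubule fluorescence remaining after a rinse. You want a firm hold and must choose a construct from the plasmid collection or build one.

Most people would pick whichever plasmid says "85:82", the stalk register associated with strong binding. That name is unreliable.

1. Read the boundaries. Dyn1 3015–3309 has carried that label, but being four residues longer than 3019–3309 makes it the weak 89:82 form.

2. Build the graft by default. Keep SRS's globular body and insert Dyn1 3097–3220 directly between 23 outgoing-helix and 29 return-helix residues. As a soluble protein, it binds microtubules about ninefold more tightly than 3015–3309 and recruits more She1.

3. If the device needs dynein's own stalk, use 3019–3309 cross-linked through K3077C/A3250C. Full strength requires that disulfide, so exclude DTT and beta-mercaptoethanol from its rinses and other buffers.

4. Measure retention on your tracks, because the ninefold figure describes affinity and is not a measure of retention on glass.

Why does the graft hold better? It probably favors the strong-binding conformation, though altered folding or access may contribute. The choice rests on the tighter binding, whichever explanation applies, so pattern the glass with the graft.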